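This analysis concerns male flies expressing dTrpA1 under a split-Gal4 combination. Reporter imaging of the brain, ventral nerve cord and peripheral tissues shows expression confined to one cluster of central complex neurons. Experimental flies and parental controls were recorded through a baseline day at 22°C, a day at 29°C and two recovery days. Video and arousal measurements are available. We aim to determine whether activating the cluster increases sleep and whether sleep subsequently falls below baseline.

When a driver also labels the nerve cord, induced sleep and a later decrease can come from different cells, and tsh-Gal80 is needed to separate them. This combination labels only the brain cluster, so there is no cord expression to remove and the standard analysis applies.

For activation and each recovery day, we will calculate (experimental sleep − its baseline) − (control sleep − its baseline) against each parent, with confidence intervals. An increase followed by a decrease will be attributed to activating this cluster and reported as consistent with homeostasis, without claiming proof.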